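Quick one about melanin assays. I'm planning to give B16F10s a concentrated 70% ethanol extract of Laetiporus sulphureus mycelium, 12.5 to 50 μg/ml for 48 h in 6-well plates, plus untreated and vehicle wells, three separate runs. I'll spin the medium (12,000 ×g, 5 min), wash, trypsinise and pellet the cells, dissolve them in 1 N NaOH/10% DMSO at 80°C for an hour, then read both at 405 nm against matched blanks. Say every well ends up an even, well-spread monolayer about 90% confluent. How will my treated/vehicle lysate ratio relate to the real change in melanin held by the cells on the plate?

I'm comparing absorbance from two whole-well pellets, so I need to ask what could differ between them apart from melanin. My first thought is toxicity, since stressed B16F10 cells can darken and dying ones detach and shed pigment. To distort the ratio much, though, that would need substantial or selective cell loss, and even, well-spread monolayers at 90% confluence in every well argue against it. Confluence can hide modest differences in cell number, but those matter for melanin per cell, whereas the question concerns the total held on the plate. Even pigment induced by mild stress would be real pigment, correctly counted.

Next I wonder about the extract's colour. Laetiporus makes yellow-orange pigments that can absorb at 405 nm, and a reagent blank wouldn't cancel any that the treated cells retained. But 50 μg/ml in roughly 2 ml is only about 100 μg of crude extract per well, little of it pigment, and most leaves with the medium and wash. I'd expect carry-over to be small beside the melanin in a nearly confluent well. Colour matters more for the medium reading, where the blank should contain the same extract dose.

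Then there is absorbance from other cell material. It should be similar in both lysates, but an additive background doesn't cancel in a ratio. If it were, say, a tenth of the vehicle signal, a true 1.50-fold change would read as 1.45. That becomes serious only if the pellets are very pale. Proportional harvesting losses should cancel, and an hour in hot NaOH/DMSO should dissolve both pellets comparably.

So I'd expect the blank-corrected lysate ratio to track the real change in cell-held melanin per well, in direction and approximately in size, perhaps pulled slightly towards 1. I'd run it as planned and report secreted melanin separately from the medium readings.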